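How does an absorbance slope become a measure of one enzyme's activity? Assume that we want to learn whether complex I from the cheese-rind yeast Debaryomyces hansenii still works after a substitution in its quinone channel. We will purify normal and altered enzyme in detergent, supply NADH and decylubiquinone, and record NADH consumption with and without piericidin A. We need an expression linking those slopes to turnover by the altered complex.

Measure with deamino-NADH as well as NADH, because each slope is a sum:

rate = complex I + NDH2 + background.

NDH2, an alternative dehydrogenase, can co-purify with Yarrowia complex I, so assume it might here. Piericidin largely spares its term, letting a zero first term masquerade as resistant activity. NDH2 uses deamino-NADH poorly, so with that donor:

rate ≈ complex I + background.

Inhibited wild type estimates the background. Run both enzymes with both donors, with and without piericidin. Assign an insensitive rate seen only with NADH to NDH2, and report the mutant's inhibitable deamino-NADH rate above background.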